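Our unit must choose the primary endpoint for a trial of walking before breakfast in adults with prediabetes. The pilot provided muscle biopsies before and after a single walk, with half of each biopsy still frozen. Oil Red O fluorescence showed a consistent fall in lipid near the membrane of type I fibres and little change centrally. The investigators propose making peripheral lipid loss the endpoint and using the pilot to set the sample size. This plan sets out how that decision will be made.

The endpoint will not be fixed until the pilot's regional pattern has been checked with BODIPY 493/503. Oil Red O tends to displace apparent lipid towards the membrane, possibly because its background hides droplets and it stains membrane lipids. It can show a purely peripheral loss when the centre is losing a similar proportion. Agreement between participants offers no protection, since all their sections share the stain. We could otherwise design the whole trial around a dye effect.

**Staining.** Each participant's paired cryosections will share a slide. After fixation and labelling for laminin and fibre type, they will receive BODIPY for 20 minutes in darkness. Imaging will follow within a day, with 488 nm excitation and a documented emission window.

**Measurement.** We will begin with at least 13 fibres per type per biopsy and refine that number by subsampling a larger set. Content will be 100 × stained area / region area under uniform thresholds, for the centre and for peripheral bands of 2 and 5 µm. Droplet density and size will also be recorded.

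**Analysis.** We will test the region-by-time interaction, accounting for repeated measures. Changes must exceed the coefficient of variation, 100 × SD / mean, for the same fibres in serial sections.

**Decision.** Peripheral loss will become the endpoint only if BODIPY supports a peripheral preference. If both regions decline similarly, or the result is inconclusive, we will use whole-fibre type I content, which is less sensitive to dye choice. Sample size will be based on BODIPY variability, because absolute values do not transfer between dyes.

**Limits.** Evidence for the bias comes from a small amount of work in lean men, and BODIPY is not proven unbiased. We will therefore stain adjacent sections with both dyes and reserve suitably fixed trial tissue for electron microscopy. If restaining fails, the pilot report will describe staining changes only and acknowledge that central depletion may have gone undetected.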